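RNA hairpins are meant to reveal a gene's role by silencing it. I read, though, that in fly neurons even a targetless hairpin can activate the energy sensor AMPK, possibly by engaging the silencing machinery. Flies expressing no hairpin make the gene look responsible.

My other reading concerns marrow cultures, where mast cells hold on to antibodies whatever those antibodies recognize. If the staining threshold comes from a tube lacking them, mast cells get counted as other lineages. Both fields need a dummy reagent with only the specificity missing.

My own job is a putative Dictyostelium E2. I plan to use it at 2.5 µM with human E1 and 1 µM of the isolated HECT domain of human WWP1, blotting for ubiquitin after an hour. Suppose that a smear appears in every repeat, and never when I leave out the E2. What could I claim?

My baseline is also an empty place, so anything the protein does would be booked as its specialty. The no-E2 lane is my hairpin-free fly or antibody-free tube, and I might label a noncatalytic protein an enzyme. Truncated HUWE1 can give exactly this pattern with an E2 variant that has no catalytic cysteine. That is thinly documented and unexplained, so for WWP1 I can only suspect it.

I could claim that the conjugates require my preparation, but not that it carries ubiquitin. For that I need a ligase-free charging reaction showing a band about 8.5 kDa up, which disappears when reduced. I also need my own dummy, a folded but unchargeable cysteine-to-alanine mutant, at the same 2.5 µM. If the wild type charges and the mutant gives no smear, I'll infer transfer. If both smear, I'll try shorter reactions or full-length ligase.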